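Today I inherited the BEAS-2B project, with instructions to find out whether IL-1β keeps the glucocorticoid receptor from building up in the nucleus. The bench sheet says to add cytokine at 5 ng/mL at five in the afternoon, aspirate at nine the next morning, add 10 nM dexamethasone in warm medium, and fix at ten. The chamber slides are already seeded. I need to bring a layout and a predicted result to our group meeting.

What are the cells sitting in between nine and ten? According to the sheet, they have steroid and no cytokine. My instinct says that sixteen hours of inflammation should outlast one hour without it, but slow onset tells me nothing about how quickly an effect reverses. For the sheet as written, I predict about 100% of the steroid-only nuclear signal. I would predict about 70% only if IL-1β went back in at nine.

So I need two tubes of dexamethasone medium, one with IL-1β and one without. Each goes onto both pretreated and untreated chambers, and every chamber gets aspirated alike. I expect cytokine added only at nine to do little. Vehicle and cytokine-only chambers complete the layout.

I will scale nuclear intensities to steroid alone and calculate (continuous − pretreatment only) − (co-treatment only − steroid only) across independent runs. A negative value would mean more than additive inhibition.

I should tell the group that my numbers rest on one lung line. The pretreatment-only chambers will show whether ours retains a measurable deficit.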